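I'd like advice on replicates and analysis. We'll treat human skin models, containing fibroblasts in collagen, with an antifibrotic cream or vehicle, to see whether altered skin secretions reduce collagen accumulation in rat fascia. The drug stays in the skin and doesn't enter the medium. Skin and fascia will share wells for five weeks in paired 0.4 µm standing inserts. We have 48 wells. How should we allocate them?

Direct drug action on the fascia would be the usual objection, but your compound never reaches it.

Before counting replicates, consider that you're treating each well as two sealed populations for weeks, although one can travel. If it does so in some wells, your replicates become a mixture of two different experiments, and adding more won't remove the bias. Skin fibroblasts landing on fascia would add collagen. Should the drug hinder their movement, fewer arrivals could pass for a change in secretions.

By around week three, such fibroblasts can be blanketing the specimen in the adjacent insert. There's no established route or frequency, and results elsewhere are mixed, so budget for finding out.

I'd give each treatment 24 wells: fourteen for the endpoint, two to fix at week two, two at week three, three with skin beside an empty insert, and three with fascia beside a cell-free gel. Confirm that fourteen gives enough power if some prove affected. Inspect weekly, image before harvest, and test every fascia sample, including its surface, for human DNA against skin and unexposed fascia. Do this even if the empty inserts stay clean. Specify now that you'll report the crossover fraction in each arm, and present the drug effect both including and excluding those wells.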